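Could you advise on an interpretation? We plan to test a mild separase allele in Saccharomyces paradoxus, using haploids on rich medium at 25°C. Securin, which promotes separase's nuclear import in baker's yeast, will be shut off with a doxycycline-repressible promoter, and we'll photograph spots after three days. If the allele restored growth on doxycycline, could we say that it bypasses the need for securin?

A bypass claim needs the bypassed thing to be missing, and yours will be repressed. Repression commonly leaves some output, which can make a process seem independent of something it still uses. Cell biologists meet this with CK-666, a drug that blocks actin branching. In serum, which possibly inactivates it, many branches persist and their importance gets underestimated.

Your equivalent would be a trickle of securin. In S. cerevisiae, partial depletion with a degron can make cells sick through excessive separase activity, probably because there is enough securin to activate the enzyme but not to inhibit it. Weaker alleles then improve growth. A true deletion behaves differently and can be aggravated by both weak and hyperactive alleles. I can only suspect the same of your species and promoter, but your "bypass" could be a simple partial loss of function.

Blot for securin under repression, and find a doxycycline dose at which the parent grows badly but visibly. At that dose, and without drug, compare the parent carrying centromeric wild-type ESP1 with an empty-vector control. Rescue would suggest that separase is limiting, and no effect would leave the direction open. If the added gene deepens the sickness, report your suppressor as less active in cells.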